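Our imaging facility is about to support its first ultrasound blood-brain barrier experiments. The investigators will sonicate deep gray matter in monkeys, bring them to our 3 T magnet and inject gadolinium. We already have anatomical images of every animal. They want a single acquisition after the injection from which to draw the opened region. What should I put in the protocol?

Run T1-SPACE, a T1-weighted 3D variable-flip-angle turbo spin echo, at TR 700 ms and TE about 6.4 ms. Register it to your anatomy and trace the enhancement. Weak leakage can disappear in MPRAGE's tissue contrast, and moving to FLASH still leaves bright vessels that imitate it. SPACE also darkens moving blood, helping you distinguish escaped gadolinium from circulating gadolinium. Slow veins may persist, so view each focus in three planes. Labs report mixed results, so verify the benefit against gradient echo in your first sessions, alternating which runs first.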